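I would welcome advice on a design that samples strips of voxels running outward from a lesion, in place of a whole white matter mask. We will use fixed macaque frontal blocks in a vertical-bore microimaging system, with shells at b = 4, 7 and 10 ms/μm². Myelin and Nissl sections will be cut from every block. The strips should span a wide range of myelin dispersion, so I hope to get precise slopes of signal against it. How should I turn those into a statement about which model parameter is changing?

Along your strips, myelin content and cell organisation can change together with fibre spread. A slope against myelin dispersion alone includes those contributions, however precise it is. In fixed, partly lesioned macaque anterior white matter at your upper two b-values, such slopes overwhelmingly favour a transfer of signal from the intra-axonal to the extra-axonal compartment. Accounting for the other stain metrics restores fibre dispersion as the answer. Your lowest shell and sampling scheme go beyond those conditions, so the plan includes a direct comparison.

Begin by registering both sets of sections to the scans. Measure density and dispersion for each stain in every sampled voxel.

Next, reduce each shell to its anisotropy and its spherical mean, the average over gradient directions. That gives six outcomes. Keep the means, since a small shift in them is the chief difference between a compartment transfer and true dispersion.

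Now make the change that counts most, and fit each outcome as:

outcome ~ myelin density + myelin dispersion + Nissl density + Nissl dispersion

The misleading shift is possibly passed on by myelin density, or possibly by Nissl dispersion. You do not have to choose, as both are included.

Collect the six myelin dispersion coefficients and score them against the predicted pattern for each parameter change. Leave the Nissl dispersion coefficients out of this argument, because they indicate the transfer even in the full model.

Display the measured and winning patterns on the same axes. The scores are forced to sum to one, so near certainty is compatible with a bad fit, which you should describe as unexplained.

Last, run your original regression on those same strip voxels. If the two agree, retain the conclusion provisionally, because both could share bias from unstained features or noisy stains, and do not credit dispersion with any surviving mean shift. If the winner changes or the coefficients move beyond their uncertainty, you have detected shared variance without locating its source. Base your statement on the full model, given a matching pattern.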